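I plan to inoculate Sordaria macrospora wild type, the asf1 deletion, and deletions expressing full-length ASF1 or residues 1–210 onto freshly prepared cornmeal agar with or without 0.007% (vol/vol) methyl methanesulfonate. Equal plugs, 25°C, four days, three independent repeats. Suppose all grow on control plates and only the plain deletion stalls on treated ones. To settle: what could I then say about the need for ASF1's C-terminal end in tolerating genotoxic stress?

Let's follow a hypha off the plug. At first it lives on untreated agar carried over with it, but MMS diffuses through a few millimetres within hours. Its tips then enter medium containing roughly 0.8 mM MMS, and its nuclei must copy methylated DNA to keep the colony expanding. Stored reserves could support a small fringe, but hardly four days of spreading.

We might worry that MMS hydrolyses, so that a sensitive strain just waits and grows later. Some will certainly be lost over four days. To mislead us, though, the dose would have to fall below what a strain lacking ASF1 function can tolerate, and our plain deletion stays stalled on the same medium for the same time. The exposure is therefore sufficient to reveal the defect.

Could the deletion simply be too sickly to grow? It grows on control plates, so we are seeing an effect of MMS, best judged against each strain's own untreated growth. Full-length ASF1 restores that growth, tying the sensitivity to the missing gene, and cells carrying only residues 1–210 also get through the challenge.

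So we can say that residues 1–210 are sufficient, and the C-terminal end beyond 210 is dispensable, for growth on 0.007% MMS under these conditions. Colony diameters would tell us whether the rescue is complete or partial. We should keep the claim to that segment and this challenge, since we haven't tested tail residues before 210, higher doses or other kinds of DNA damage.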